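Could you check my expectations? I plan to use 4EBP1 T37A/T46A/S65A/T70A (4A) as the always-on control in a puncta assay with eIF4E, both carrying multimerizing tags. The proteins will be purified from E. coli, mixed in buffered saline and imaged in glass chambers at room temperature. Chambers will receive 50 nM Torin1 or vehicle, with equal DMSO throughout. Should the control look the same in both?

Solvent can alter condensates, but you have matched the DMSO.

I did pause over a mutant being assumed unresponsive, because suppressing an input often leaves some of it working. Software set to remove the variation that speakers hear in their own vowels can leave much of it in the headphones, probably through processing errors. Likewise, in living cells, 4A can still gain puncta under Torin1, probably through other regulated sites. That finding varies by lab, so check it if you ever move into cells, where you might need alanines at all serines and threonines.

But the effect requires active mTORC1 for the drug to inhibit. Your chambers hold two bacterially made proteins, with no kinase or ATP, so there is no restraint for Torin1 to lift. Expect the same puncta in both conditions, and use 4A as planned.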